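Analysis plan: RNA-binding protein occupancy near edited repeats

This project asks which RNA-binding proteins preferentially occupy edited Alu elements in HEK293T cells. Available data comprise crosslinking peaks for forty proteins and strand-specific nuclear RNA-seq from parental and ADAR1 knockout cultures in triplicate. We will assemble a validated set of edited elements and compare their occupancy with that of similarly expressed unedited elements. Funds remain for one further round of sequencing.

A quick analysis that kept only clusters absent from the ADAR1 knockout could make UTR-binding proteins look enriched and intron-binding proteins look depleted. ADAR2 can support nearly half of clustered editing on its own, predominantly in introns, so that filter would move real edited elements into the comparison group.

**Samples.** The remaining funds will go to sequencing an ADAR1/ADAR2 double knockout with matched parental and single knockout cultures. Authenticity will be judged against the double knockout.

**Discovery.** Parental replicates will be pooled. Regions sharing a mismatch type will be merged within 100 nucleotides, with a starting minimum of five sites. C-to-T and G-to-A clusters will receive identical treatment and guide threshold tuning, with a target of a few percent of retained clusters. Isolated sites will be assessed separately.

**Classification.** Each region will be recounted in every genotype as E = G/(A+G) across reference adenosines. Acceptance requires 1 − E(double)/E(parental) ≥ 0.85, regardless of single knockout signal. Essentially unchanged regions will be labeled false, intermediate regions ambiguous, and poorly covered regions unevaluable. None of these will enter either comparison group.

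**Attribution.** The ADAR1-dependent share will be [E(parental) − E(single)]/[E(parental) − E(double)], summarized separately for introns and UTRs. The balance represents ADAR2's capacity when alone and may differ from its contribution in parental cells.

**Verification.** Because the literature disagrees about residual editing, the analyst must repeat discovery within each knockout. Enrichment of A-to-G over control transitions will gauge surviving editing in the single knockout and should be absent in the double. Accepted clusters cannot provide this check, since they were selected for signal loss.

**Occupancy.** Accepted elements will be compared with well-covered unedited elements matched for expression and gene region.

**Contingency.** Without the double knockout, reproducibly reduced clusters will be termed ADAR1-dependent. Persistent clusters unexplained by variants or misalignment will stay unresolved, and enrichment will be reported with and without them.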